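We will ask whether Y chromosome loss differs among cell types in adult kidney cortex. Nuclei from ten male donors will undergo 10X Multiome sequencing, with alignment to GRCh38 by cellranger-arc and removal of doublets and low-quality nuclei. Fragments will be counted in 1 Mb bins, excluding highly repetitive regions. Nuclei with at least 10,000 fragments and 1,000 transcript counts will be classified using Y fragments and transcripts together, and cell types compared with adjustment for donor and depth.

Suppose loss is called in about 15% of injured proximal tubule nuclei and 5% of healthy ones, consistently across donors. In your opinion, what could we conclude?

You could conclude that Y loss is about three times as frequent in injured proximal tubule cells as in healthy ones in these men, a difference of roughly ten percentage points.

The main alternative is that sparse sampling makes a retained Y look absent. However, if very roughly 0.1–0.3% of fragments map to Y, a nucleus at your minimum depth should yield 10–30, so missing them all by chance would be rare. Y transcripts supply further evidence, and fragments counted across the chromosome make the call insensitive to the silencing of a few genes. You also adjust for depth, so dropout is unlikely to explain a gap this large. Consistency within donors means that age and other differences between the men do not account for it either.

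I would report the donor-level proportions and the adjusted odds ratio with its confidence interval. The finding is an association with the injured state, and it leaves open whether Y loss promotes injury or accumulates during injury and repair.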